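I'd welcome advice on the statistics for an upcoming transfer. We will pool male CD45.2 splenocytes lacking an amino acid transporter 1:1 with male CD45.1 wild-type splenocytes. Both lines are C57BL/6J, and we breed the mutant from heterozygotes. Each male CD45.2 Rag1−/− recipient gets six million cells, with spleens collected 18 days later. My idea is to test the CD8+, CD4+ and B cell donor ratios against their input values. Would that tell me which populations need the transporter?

For CD4+ T cells and B cells, input is a reasonable reference. For CD8+ T cells it can give you a convincing P value for an irrelevant gene, because in this very assay wild-type C57BL/6J CD45.1 cells end up several times as numerous as wild-type CD45.2 cells. That holds in males as well as females.

1. Take a wild-type brother of your mutant as a second CD45.2 donor.
2. Combine each donor 1:1 with the same CD45.1 suspension, and record the three lineage ratios in both tubes.
3. Inject six million cells intravenously into four or five males per mixture, and collect all spleens on day 18.
4. Score each mouse and lineage as log2 of the final CD45.2/CD45.1 ratio minus log2 of the initial ratio.
5. Test the mutant's scores against the brother's.

If the brother's CD8+ scores are shifted, start with the difference in group means as your estimate, provisional because it supposes that strain and gene effects multiply. Include the wild-type mixture in every repeat, since the skew varies widely, and make the between-group comparison your primary CD8+ test.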